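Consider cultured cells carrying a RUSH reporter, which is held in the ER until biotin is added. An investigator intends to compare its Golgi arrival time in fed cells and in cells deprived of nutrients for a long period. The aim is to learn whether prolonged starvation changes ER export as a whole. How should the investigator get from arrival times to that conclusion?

The usual approach reads later arrival as slower export, but the clock starts before the cargo is free. Write mean arrival time as T = R + X, where R covers biotin uptake and unhooking and X covers that cargo's transport. The starved-minus-fed difference is then ΔT = ΔR + ΔX.

One measurement cannot separate these terms. Each additional RUSH cargo includes the same release step, so even unanimous delays could come from ΔR. Nor need one cargo's ΔX apply to others.

We therefore need measurements that avoid biotin. In matched fed and starved cells, release aggregated ss-DsRed with 50 µM SLF and time Golgi arrival. Also follow endogenous SNAP-tagged ERGIC-53 accumulating at new peripheral sites, a proxy for export that needs no trigger.

These assays can disagree. In RPE1 cells after 24 hours in EBSS, both return to about fed rates while the RUSH reporter ManII-SBP-GFP stays delayed, with either term possibly responsible. Elsewhere, this is a risk to check.

Conclude that export is generally impaired only if all three slow. If RUSH alone slows, report a delay specific to that cargo or assay.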